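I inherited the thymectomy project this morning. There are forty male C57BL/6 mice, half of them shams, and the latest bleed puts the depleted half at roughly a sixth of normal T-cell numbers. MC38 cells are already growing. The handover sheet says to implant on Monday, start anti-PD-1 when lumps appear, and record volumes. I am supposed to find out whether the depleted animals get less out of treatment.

Lumps that small could respond even with few T cells, leaving me falsely reassured. I'll make this cohort a pilot of anti-PD-1 versus isotype in both hosts at several sizes, including 100–200 mm³. Labs disagree about that range, so antibody alone might suffice here.

If big tumors resist even in shams, I'll give everyone 12 Gy locally and 4 mg/kg cisplatin at 100–150 mm³, then antibody on days 2, 5 and 8. Shams should benefit while depleted mice don't. The evidence is slim, so I must check that before scaling up.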